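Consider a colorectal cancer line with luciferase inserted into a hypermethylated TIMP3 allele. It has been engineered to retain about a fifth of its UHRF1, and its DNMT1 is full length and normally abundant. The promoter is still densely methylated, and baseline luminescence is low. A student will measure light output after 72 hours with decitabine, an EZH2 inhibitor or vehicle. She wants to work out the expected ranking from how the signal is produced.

Start by identifying which protein was reduced, because that determines what still holds the promoter off. Scarce, truncated DNMT1 can leave methylated genes responsive to EZH2 inhibition alone, probably through poor recruitment of repressors. Here only UHRF1 was reduced and DNMT1 is intact, so the usual reasoning applies.

Background-subtracted light is approximately L = k × N × E, where k is the detection factor, N is the viable cell number and E is reporter expression per cell. Within one line, k cancels, giving:

Fold induction = (L treated / N treated) / (L vehicle / N vehicle).

With equal cell numbers, this is simply treated signal divided by vehicle signal.

Now consider what changes E. Decitabine depletes DNMT1, so methylation falls as cells divide and transcription can rise. EZH2 inhibition lowers H3K27me3 but leaves methylation-dependent repression in place, so E should rise only marginally to moderately.

The student should therefore rank decitabine well above the EZH2 inhibitor. Evidence from UHRF1 hypomorphs is limited and magnitudes vary by locus, so her own dose series should supply the numbers.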